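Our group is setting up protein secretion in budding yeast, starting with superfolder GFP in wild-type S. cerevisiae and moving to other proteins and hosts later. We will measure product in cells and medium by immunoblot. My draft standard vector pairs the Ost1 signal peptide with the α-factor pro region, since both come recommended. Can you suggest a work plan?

Pick a leader for each protein and host. Start this GFP with Ost1 alone, whose cotranslational targeting removes the pro region's main job of rescuing posttranslational entry into the endoplasmic reticulum. Pairing them accelerates onward transport, yet increases Vps10-dependent vacuolar loss and reduces secretion in your yeast. In Pichia, the pairing works well.

For every later protein, fluorescent or otherwise, run Ost1 alone, the pairing and the complete α-factor leader side by side, scoring secreted amount and correct cleavage. Published rankings conflict, so verify the GFP choice that way too.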